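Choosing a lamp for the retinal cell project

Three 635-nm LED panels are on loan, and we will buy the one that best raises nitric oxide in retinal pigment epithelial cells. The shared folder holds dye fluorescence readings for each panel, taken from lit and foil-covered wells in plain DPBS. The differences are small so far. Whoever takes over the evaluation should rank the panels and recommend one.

1. Postpone ranking, because cells without fuel may show no response under a perfectly good lamp.
2. Repeat in DPBS containing 8 mM sodium pyruvate, where you can expect a rise of roughly 15%. Do not substitute another fuel, since succinate can turn that rise into a fall.
3. Keep plain DPBS wells alongside, giving each buffer its own covered shams. The evidence comes from one cell line, so confirm it in ours.
4. Rank panels by 100 × (lit − sham)/sham in pyruvate. Include raw fluorescence, because low baselines inflate percentages.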